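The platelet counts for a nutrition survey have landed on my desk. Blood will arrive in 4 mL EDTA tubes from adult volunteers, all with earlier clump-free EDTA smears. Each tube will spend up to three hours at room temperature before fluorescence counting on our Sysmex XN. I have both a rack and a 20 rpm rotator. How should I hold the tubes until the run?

Living cells queuing for hours make me pause, since a sample that can still react will drift from its starting state. For a platelet count to fall this way, the platelets must be able to stick together in the tube. In citrate they can, and three hours of rotation costs about 30%, enough to make a normal count look mildly low. Rotated magnesium sulfate loses a similar amount.

These tubes contain EDTA, however, in which the same rotation moves counts by only 1–2%. The exception is a person whose platelets clump in EDTA itself, and the earlier smears cover that. I'll put the tubes on the rotator as usual, run them as one batch, and report the counts as measured.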